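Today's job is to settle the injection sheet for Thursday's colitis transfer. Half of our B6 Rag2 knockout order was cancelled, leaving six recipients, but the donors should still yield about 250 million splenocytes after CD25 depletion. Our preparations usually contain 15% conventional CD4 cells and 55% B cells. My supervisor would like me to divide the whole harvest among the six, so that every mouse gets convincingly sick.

That comes to about 42 million cells each. Multiplying by the fractions gives over 6 million conventional CD4 cells and about 23 million B cells, and CD25 depletion will leave some Foxp3+ cells behind. Together, those three can rebuild regulation after transfer, partly through conversion into Tregs. Using everything could therefore prevent colitis, although the proportions are the usual ones.

I will stain Thursday's preparation for CD4, CD25, Foxp3 and B220, then divide 3 million by the CD4+CD25− fraction to get the dose. At 15%, that is 20 million viable splenocytes per mouse. If my supervisor wants more T cells, I will purify CD4 cells, which remain colitogenic at 6–10 million.

The turning point is poorly mapped and may vary between facilities, so a larger splenocyte dose belongs in a later pilot beside our standard one. For these six, I will check Foxp3 among blood CD4 cells on days 14 and 28 and take colons around day 28, or earlier if welfare requires. Weight alone could hide disease.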